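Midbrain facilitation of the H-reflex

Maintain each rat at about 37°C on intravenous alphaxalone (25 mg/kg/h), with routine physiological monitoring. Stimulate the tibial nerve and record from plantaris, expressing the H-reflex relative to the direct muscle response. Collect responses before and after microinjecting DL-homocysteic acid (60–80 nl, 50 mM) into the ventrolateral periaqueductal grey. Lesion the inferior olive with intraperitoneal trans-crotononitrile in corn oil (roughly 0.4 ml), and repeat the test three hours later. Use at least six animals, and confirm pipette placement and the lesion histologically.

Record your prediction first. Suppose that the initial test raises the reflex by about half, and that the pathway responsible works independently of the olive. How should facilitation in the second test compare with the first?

Facilitation should be about the same, with the second injection again raising the H-reflex by roughly half over its own preceding baseline. If the pathway does not depend on the olive, the lesion leaves the route from the periaqueductal grey to the motoneurons working.

Could the wait, the repeat injection or the oil remove the response anyway? That would require a marked change in anaesthetic depth, physiological condition or the injection site. Alphaxalone is cleared rapidly and accumulates little, so a monitored, warm rat on a steady infusion should remain responsive over three hours. Normalising to the direct muscle response and taking a fresh baseline also allow for modest drift. The excitation from 60–80 nl of homocysteic acid lasts minutes, leaving ample time for recovery, and one such injection is unlikely to disable the site. About 0.4 ml of intraperitoneal corn oil has no likely means of blocking descending facilitation.

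With placement and lesions confirmed, the paired results should show clear facilitation in both tests, differing by ordinary experimental scatter.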